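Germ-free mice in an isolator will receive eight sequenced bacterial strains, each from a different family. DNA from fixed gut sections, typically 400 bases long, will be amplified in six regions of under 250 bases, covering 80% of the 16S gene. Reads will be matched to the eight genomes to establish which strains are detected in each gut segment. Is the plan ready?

Fixation breaks DNA, but these fragments are long enough for the amplicons.

The plan does seek exact identities from partial sequences. That fails when a candidate has a near double whose only differences fall outside the reads. Unclustered Greengenes has so many doubles that a comparable panel uniquely identifies only about 40% of its entries, and V4 about 20%.

The failure requires those doubles to be among the possible answers. Here the animals carry only eight strains, the reference contains only those eight, and members of different families differ at many positions across the sequenced regions. No strain has a rival to tie with.

The plan can run as written. Sort reads by primer, fit the regions jointly to the eight references, and report detections by strain.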